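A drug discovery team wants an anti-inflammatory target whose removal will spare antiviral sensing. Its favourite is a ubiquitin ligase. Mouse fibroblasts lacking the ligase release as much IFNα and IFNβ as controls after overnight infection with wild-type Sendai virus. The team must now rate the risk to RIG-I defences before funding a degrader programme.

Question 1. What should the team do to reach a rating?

**Answer 1.** It should first challenge both genotypes with a wider set of stimuli. Established Sendai strains defective in the interferon antagonists C or V go beside the wild type, at one dose and time. Newcastle disease virus supplies an unrelated RIG-I trigger, and transfected in vitro-transcribed double-stranded RNA supplies one free of viral proteins. Transfected long poly I:C checks MDA5. Wild-type Sendai exposes the loss of a core component such as MAVS but can miss a partial contributor, so a reassuring rating now could fund a drug that weakens antiviral sensing.

**Question 2. Which measurements does the rating need?**

**Answer 2.** It needs IL-6 alongside both interferons, starting with any saved medium. NF-κB can fail separately, and DNA binding or IκBα transcripts will confirm this. It also needs IRF7, because IRF3 dimers can look normal while interferon falls. The team should track non-α4 IFNα transcripts and secreted protein from early on, as the RNA difference may invert by 24 hours. Resting fibroblasts have little IRF7, so phosphorylation is assessed after expressing it equally in both lines. Each phospho-IRF7 signal is divided by total IRF7 at time zero, because stimulation degrades the protein.

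**Question 3. How should the findings guide funding?**

**Answer 3.** The team should restore the ligase, retest with a stimulus that showed a defect, and check whether the knockout restrains viral replication less well. Rescuable defects across several stimuli mean that the programme carries a risk to RIG-I defences, even if a parallel route preserves some interferon. Uniformly normal responses support a favourable rating for fibroblasts, though redundancy may explain them. Until then, the rating is "undetermined". The team cannot substitute a probability for these tests, because evidence of masking is confined to TRAF6 in mouse fibroblasts and its frequency is unknown.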